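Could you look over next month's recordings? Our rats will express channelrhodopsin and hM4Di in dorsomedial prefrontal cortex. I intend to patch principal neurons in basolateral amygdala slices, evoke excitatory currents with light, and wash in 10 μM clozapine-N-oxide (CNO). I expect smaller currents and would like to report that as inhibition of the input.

Your plan is sound. The surprise with terminal chemogenetics involves the excitatory receptor hM3Dq, which can weaken the neighboring ventromedial input in rat slices. Labs get differing results with that receptor, so anyone using it should check which way transmission moves.

You are using hM4Di, which inhibits these dorsomedial terminals as expected. Take a stable baseline, add CNO, and calculate the percentage change, with your usual channelrhodopsin-only controls on the same timing. Go ahead, and report a drop confined to the hM4Di slices as inhibition.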